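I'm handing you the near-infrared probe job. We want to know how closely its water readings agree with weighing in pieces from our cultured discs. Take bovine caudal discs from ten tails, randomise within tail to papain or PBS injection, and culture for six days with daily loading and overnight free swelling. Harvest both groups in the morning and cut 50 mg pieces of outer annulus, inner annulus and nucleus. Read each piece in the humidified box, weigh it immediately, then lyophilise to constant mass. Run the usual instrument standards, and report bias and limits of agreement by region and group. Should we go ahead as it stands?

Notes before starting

I need to know whether the probe and the balance see the same water in the same piece. Evaporation is the first thing that could separate them, since 50 mg of wet tissue has plenty of surface for its mass. But the reading happens in a humidified box and weighing follows immediately, so there is little opportunity for loss. Drying to constant mass gives me a sound reference at this size.

Could papain spoil the comparison? It cleaves proteoglycan, fragments leach out, and the matrix may scatter light differently. Whatever leaves during culture is gone before either measurement, though, and any digestion after cutting leaves nonvolatile solids in the piece. If altered scattering shifts the probe's reading, that is a real limitation of the probe, and reporting bias by group will reveal it.

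Overnight free swelling means morning tissue will be wetter than loaded tissue, and might blur the difference between papain and PBS. That would matter if I were estimating the treatment's effect on physiological hydration. Here each piece is compared with itself, and both groups are harvested at the same point in the cycle. Sampling depth would worry me in an intact disc, where the light could miss deeper gradients, but these pieces are only a few millimetres across and cut from single regions. Any remaining mismatch belongs in the disagreement we want to measure.

Ten tails will give fairly broad uncertainty around the limits of agreement, and pieces from one animal are related. Still, randomising within tail balances the groups, and reporting by region stops the large difference between nucleus and annulus from flattering the probe. That is enough for a useful estimate of agreement in our own cultures.

I can't find anything here that warrants another arm or a pilot, and I'm confident the design answers the question asked. I'll go ahead as written, with the usual standards and the planned analysis.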